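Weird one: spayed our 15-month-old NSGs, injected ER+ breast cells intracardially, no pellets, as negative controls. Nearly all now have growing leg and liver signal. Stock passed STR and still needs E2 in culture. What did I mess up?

Probably only the choice of negative control. NSGs over a year old can support metastases from some ER+ lines without E2, even after spaying. Needing E2 in a dish, or in young mice, doesn't guarantee that cells need a pellet in aged bone and liver. Why is unsettled. Spaying removes ovarian estrogen, but low residual steroid levels and local growth signals may be enough, and both aging and ovariectomy increase bone resorption, which can favor metastasis. Your result alone doesn't prove that age is responsible or that growth is fully estrogen-independent, though.

The main alternative is unintended estrogen. Ovarian remnants are the usual source, although nearly every mouse would imply a consistent surgical problem. Also check for estradiol water or cages shared with supplemented animals. Adrenal changes after spaying can produce sex steroids in some strains, too. The quickest check is five days of vaginal smears: persistently leukocyte-rich smears suggest low estrogen, while cornified ones suggest a source. At necropsy, weigh the uterus and inspect the ovarian pedicles and adrenals. A thin, atrophic uterus is better evidence than a routine estradiol ELISA, which is unreliable at these levels. If it's plump, fix the surgery or exposure and repeat.

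Less likely, given how many mice are affected, you selected estrogen-independent cells in vivo, which testing the stock wouldn't reveal. Confirm the lesions by ex vivo imaging and histology, including the brain, then stain for human cytokeratin, ER, PR and Ki67. Strong PR suggests that ER is still signaling. Recover some cells and retest their E2 response, and freeze tissue as well.

Don't discard the cohort. If the mice are well and your protocol allows it, split them between fulvestrant and vehicle to see whether growth still needs ER, watching for lameness, abdominal swelling and neurological signs.

Next time, inject the same cell preparation into young and old spayed mice, with the same interval after surgery, plus young mice with E2 as a positive control. The young spayed group is your better negative control, though it may still carry small lesions. If the old mice grow far more tumor without E2, and their uteri are atrophic, that points to host age, and you should plan future aged cohorts around substantial systemic disease.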